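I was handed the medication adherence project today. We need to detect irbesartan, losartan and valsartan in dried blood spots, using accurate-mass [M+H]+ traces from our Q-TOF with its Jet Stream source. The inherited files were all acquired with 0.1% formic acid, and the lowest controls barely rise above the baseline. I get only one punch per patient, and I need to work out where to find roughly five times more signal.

I doubt more tuning will be enough while the acid remains. These are protonated sartans on Jet Stream, so substituting 1 mM ammonium fluoride could give about tenfold, well beyond the doubling I might have guessed. Negative-mode herbicides would barely benefit, but my compounds belong to the responsive class.

That estimate has thin support, so I must remeasure on this instrument. I will run dilute, unsaturated replicates with each additive, flush between them, and divide each drug's mean fluoride area by its mean formic acid area. Then I will confirm that signal-to-noise improves in spot extracts.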